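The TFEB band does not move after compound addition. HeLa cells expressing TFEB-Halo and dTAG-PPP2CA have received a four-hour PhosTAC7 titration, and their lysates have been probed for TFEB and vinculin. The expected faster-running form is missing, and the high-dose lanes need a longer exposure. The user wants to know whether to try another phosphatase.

Score the amount of TFEB separately from its phosphorylation. Divide the entire TFEB smear by vinculin for abundance. Judge phosphorylation by phospho-signal over total TFEB, or by mobility beside lambda-phosphatase-treated lysate. Chloroalkane bridges such as PhosTAC7 and HDPIC can deplete TFEB-Halo as the dose rises without shifting it, so faint lanes say little about what PPP2CA can do.

Repeat the titration with active PPP2CA, the H118Q mutant and dTAG alone, adjusting transduction because the mutant can express poorly. Fading in all three indicates compound-driven loss, whose mechanism remains unsettled. Real dephosphorylation must depend on both compound and active enzyme.

If you find only fading, keep the phosphatase and replace Halo with bromoTAG. Apply the non-covalent bridge BDPIC at 100 nM for two hours with the same controls, and expect a clear downshift with overexpressed proteins. Confirm bridging by co-immunoprecipitation and by competition with a 10- to 100-fold excess of a non-degrading tag ligand. Halo may still suit other substrates, so test each pairing afresh.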